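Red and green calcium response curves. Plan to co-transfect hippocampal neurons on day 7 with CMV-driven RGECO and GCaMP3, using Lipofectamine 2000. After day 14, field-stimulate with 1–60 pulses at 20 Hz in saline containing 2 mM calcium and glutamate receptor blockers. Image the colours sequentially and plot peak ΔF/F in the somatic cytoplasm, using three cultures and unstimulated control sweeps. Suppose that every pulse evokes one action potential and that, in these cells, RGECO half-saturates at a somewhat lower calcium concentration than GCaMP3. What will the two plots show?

Both indicators brighten when calcium binds their calmodulin domain, which grips a linked peptide and changes the chromophore's environment. At 20 Hz, spikes arrive faster than somatic calcium clears, so calcium sums during a train and cooperative binding converts it into a saturating fluorescence response. The blockers prevent recurrent synaptic activity from adding spikes.

Each indicator is also a calcium buffer, so could one distort the other's curve? Together they may make the transient somewhat smaller and slower than with either alone. However, both sample the same free calcium in the same cytoplasm, and each responds according to its own affinity. Extra buffering would move both curves towards higher pulse numbers without reversing their order, so the comparison stands.

Both plots will show peak ΔF/F rising with pulse number, with small responses to one or two pulses, a steep climb over roughly the first ten to twenty, and flattening towards 40–60. RGECO will lie somewhat to the left, giving a larger fraction of its maximum for short trains, reaching half-maximum with fewer pulses and levelling off earlier. GCaMP3 will keep rising a little further into the longer trains. Plateau heights depend on each indicator's dynamic range and resting fluorescence, so the shift will be clearest after normalising each curve to its own maximum. Unstimulated sweeps should stay near zero, apart from noise and slight bleaching.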